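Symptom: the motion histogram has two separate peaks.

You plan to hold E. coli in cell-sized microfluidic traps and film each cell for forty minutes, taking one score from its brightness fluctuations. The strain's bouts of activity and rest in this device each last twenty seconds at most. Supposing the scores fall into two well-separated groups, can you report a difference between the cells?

Yes. Two peaks can mislead when a recording is short enough for one quiet spell to dominate it, because a capable swimmer then scores as slow. Your forty minutes cover more than a hundred bouts, so switching averages out within each cell and cannot put it in the low group by chance timing. Separate peaks therefore reflect lasting differences. Score as usual, dividing the standard deviation of intensity over the occupied stretch by that of an empty trap, and report the two groups and their proportions with the recording length.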